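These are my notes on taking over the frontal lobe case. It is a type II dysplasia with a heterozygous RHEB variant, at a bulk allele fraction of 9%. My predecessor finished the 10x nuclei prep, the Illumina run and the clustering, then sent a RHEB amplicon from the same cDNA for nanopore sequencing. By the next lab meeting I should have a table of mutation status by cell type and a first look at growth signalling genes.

What would a believable answer look like? About 18% of cells should be carriers, but n transcripts hide the mutant allele with probability 0.5^n. I should therefore call roughly 0.18 × mean(1 − 0.5^n) of genotyped nuclei, somewhere from 9% to 18%. Accepting every well-supported molecule with a recognised barcode can overshoot that badly, even with careful consensus calling. I can't build the table that way.

So my first job is an inventory of the barcode and UMI pairs that Illumina assigned to RHEB in retained nuclei. Then I filter the long reads covering the site twice, once by barcode for permissive calls and once by inventoried pair for strict calls. Each version gets its own quality-weighted UMI consensuses, followed by Bayesian genotyping per nucleus.

I then hold both totals against my estimate. A modest gap could reflect the tissue piece or capture differences. A severalfold excess sends me back to stiffen the read and UMI minimums, as would mutants among independently confirmed negative cells.

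After that I look at lineages. Endothelium ought to be negative unless the mutation preceded germ layer separation. I can't assume the same of microglia, because labs disagree. Any that stay mutant under strict calling remain in the data until we have checked DNA. I'd want single nuclei for that, since a sorted fraction could contain stray neurons.

The table will use strict calls exclusively, with poorly sampled types labelled unresolved. I should say at the meeting that the strict error rate is unknown and that fewer calls alone can make lineages look cleaner.

Only then do I turn to signalling. Strict filtering throws away real molecules, so within the types it supports I'll contrast permissive mutant and reference-only nuclei. Both groups will contain mislabelled nuclei. I'll look for matching effect directions in the strict version and propose joint DNA and RNA profiling for anything we want to publish.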